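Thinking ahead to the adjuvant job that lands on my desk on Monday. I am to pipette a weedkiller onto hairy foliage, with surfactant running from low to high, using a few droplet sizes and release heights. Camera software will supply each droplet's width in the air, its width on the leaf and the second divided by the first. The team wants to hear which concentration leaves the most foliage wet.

The width in the air comes from an outline, and an outline includes any trapped bubbles. That matters when surfactant is my variable. Pipetted glyphosate on Ageratum conyzoides covers about a tenth to a third more leaf with 0.75% organosilicone than with 0.25%, yet its width ratio drops. If ours does likewise, the software would point me to the poorer mixture.

I'll film around 20 droplets at each concentration extreme, using my largest volume and highest release. I'll look for bubbles and compare widths with (6V/π)^(1/3), where V is liquid volume. Bubbly droplets can burst across a wide patch, so if they turn up, I'll first try leaving them out. Then I'll measure settled wetted areas at the same weighed volume, height and delay.

My bench partner asks, "Do we actually know why the two measures disagree?"

Not for certain. Bubbles do enlarge the denominator, which is the leading explanation, though wetting after impact could contribute. Either way, I'll recommend the concentration that wets the most area with the same amount of liquid.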